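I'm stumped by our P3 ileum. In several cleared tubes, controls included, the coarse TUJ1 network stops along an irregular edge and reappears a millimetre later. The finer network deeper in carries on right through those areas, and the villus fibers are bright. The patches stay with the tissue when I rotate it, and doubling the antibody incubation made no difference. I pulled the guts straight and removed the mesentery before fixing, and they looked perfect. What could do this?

You most likely peeled off patches of outer muscle when you pulled the gut straight and removed the mesentery. At P3 that layer tears very easily and takes the myenteric plexus, your coarse network, with it. The finer submucosal plexus and villus fibers stay behind, and the tube can still look perfect. Bright staining beneath the gaps argues against poor penetration, and true aganglionosis should affect both plexuses.

To check, build a 3D surface from autofluorescence and inspect every side, since missing muscle is easy to overlook in ordinary micrographs. Then reslice a stack across a patch edge using a nuclear stain or autofluorescence. Look for the outer wall stepping down just where TUJ1 stops, perhaps with a curled flap, and see whether the patches favor the mesenteric side. If it's unclear, section one and stain for smooth muscle actin. Should the muscle prove intact, suspect local drying or forceps damage before fixation.

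Next time, keep the gut submerged in cold PBS and snip the mesentery with spring scissors, leaving a narrow fringe. Hold only the ends, fix without tension, and do any close trimming afterward. Comparing a few guts handled each way from one litter should settle it.

Your existing tubes are still usable wherever both plexuses are intact, but screen them all in 3D, even those without obvious gaps. Exclude the patches and a margin around them by one rule, blind to group, and normalize to the intact area or volume. With TUJ1 visible, also trim out bundles entering from the mesentery, which can inflate mean intensity.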